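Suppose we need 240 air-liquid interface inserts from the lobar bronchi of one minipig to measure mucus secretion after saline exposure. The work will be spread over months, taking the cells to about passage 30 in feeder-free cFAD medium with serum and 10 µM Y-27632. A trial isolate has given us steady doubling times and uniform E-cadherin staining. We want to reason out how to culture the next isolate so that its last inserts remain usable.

Expand the new isolate at 2% O₂ from its first day. To see why, work backward from the measurement.

Secreted mucus requires an epithelium that survives weeks of differentiation. At passage 30, survival depends chiefly on the oxygen experienced during expansion. Cells with an ambient history almost invariably round up and detach within about a fortnight, even if differentiated in low oxygen. Doubling times and E-cadherin are recorded before that weakness appears and look the same with either history, so they cannot predict survival.

Maturation has a different requirement, because it produces surface cells suited to air. Hence, seed 200,000 cells/cm², allow two to four days for coverage, and begin basal-only feeding at ambient oxygen. Continue Y-27632, as its removal usually leaves gaps.

Finally, a weakness revealed only by differentiation must be tested by differentiation. Run passage 30 pilots for at least three weeks, with and without inhibitor, checking attachment, cilia, mucins and blank-subtracted resistance multiplied by area. That check matters because support for 2% remains limited.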